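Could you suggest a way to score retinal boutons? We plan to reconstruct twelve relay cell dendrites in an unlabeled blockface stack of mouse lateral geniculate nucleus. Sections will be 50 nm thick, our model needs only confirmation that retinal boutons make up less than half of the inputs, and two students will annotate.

You will be inferring origin from appearance, and a count swells whenever another population shares the identifying trait. In older fly egg chambers, for instance, a green marker meant for mutant cells can light up normal ones too. Here the usual sign is pale mitochondria, which interneuron dendritic terminals, called F2 boutons, can also have. Labs' results are mixed, so anyone needing the actual retinal share should check candidates for incoming synapses or an interneuron parent.

You, however, need only a ceiling. F2 boutons can only raise your count, so if it is below half with them included, removing them cannot change your answer.

Go ahead with mitochondrial scoring across consecutive sections. Count pale and ambiguous boutons of every size, divide by all boutons, and report that putatively retinal fraction as your upper limit.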